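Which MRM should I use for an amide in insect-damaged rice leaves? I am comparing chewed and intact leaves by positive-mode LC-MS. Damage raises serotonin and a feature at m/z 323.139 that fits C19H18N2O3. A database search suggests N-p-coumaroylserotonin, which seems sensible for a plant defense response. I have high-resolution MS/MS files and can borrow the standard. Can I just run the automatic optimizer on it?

You may well have coumaroylserotonin, but read the acyl ion in the leaf spectrum before optimizing. Several amides share that formula, and the optimizer only sees what you infuse.

Subtract the acyl ion from 323.139 to get the neutral amine. Coumaroyl at 147.044 leaves 176.095, consistent with serotonin. Caffeoyl at 163.039 leaves 160.100, consistent with tryptamine. Cinnamoyl at 131.049 leaves 192.090, which fits oxygenated serotonin or an isomer.

That last possibility matters in beer from Fusarium culmorum-infected barley malt. There, the feature can rise with serotonin and broadly resemble coumaroylserotonin in MS/MS, yet give 131.05 because the extra oxygen is on the amine. Monitoring only 147.04 could miss it. The evidence is limited even for beer, and it does not tell you which isomer rice contains.

Spike the borrowed standard into a leaf extract. If it coelutes and the unspiked feature also gives 147.044, go ahead with 323.1 → 147.04. Otherwise, optimize on the extract using its own acyl ion, check that the transition follows the original peak, and report relative responses under a putative name.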